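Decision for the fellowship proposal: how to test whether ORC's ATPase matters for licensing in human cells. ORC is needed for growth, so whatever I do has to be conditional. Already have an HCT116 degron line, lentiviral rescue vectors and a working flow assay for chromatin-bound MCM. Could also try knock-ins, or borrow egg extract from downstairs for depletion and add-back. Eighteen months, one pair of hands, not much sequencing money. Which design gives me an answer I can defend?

I'll use degron plus rescue, since acute depletion limits adaptation and I already have the tools.

- I'll compare empty vector, wild type and a hydrolysis mutant (ORC1 Walker B or ORC4 arginine finger, matching my degron), plus an ATP-binding mutant. Expression will be inducible and near endogenous, because mutants may be dominant negative.
- I'll deplete before mitotic exit and measure G1 chromatin-bound MCM with EdU and DNA staining, in three independent experiments.
- I'll check complex assembly, chromatin binding and purified ATPase activity, so that failed rescue is interpretable. The arginine-finger mutation can also weaken ATP-stimulated DNA binding, so I'll blame lost hydrolysis only if my mutant binds like wild type at physiological salt, with and without ATP.

My first milestone is a clear MCM drop that wild type rescues, because HCT116 can tolerate very little ORC. If expression proves uneven, I'll use safe-harbour knock-ins. Egg extract stays a mechanistic backup, as it can't answer for human cells.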